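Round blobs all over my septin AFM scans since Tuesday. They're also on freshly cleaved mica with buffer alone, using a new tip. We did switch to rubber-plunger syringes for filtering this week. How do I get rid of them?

Your blobs are most likely silicone oil from the new syringes. Rubber plungers are lubricated with it, and droplets can get through a 0.2 µm filter and settle on mica as smooth, round caps. Seeing them with buffer alone and a new tip clears your septin, and the timing fits.

Go back to the old syringes, or use two-piece, all-plastic ones sold as silicone-free, or glass with a PTFE plunger. Remake everything that passed through the rubber ones, including stocks, in fresh containers, because refiltering won't reliably remove the oil. Discard the first 5 mL through each filter. If you diluted or dialyzed septin into the affected buffer, take an untouched aliquot.

Clean the fluid cell and cantilever holder too, or the oil will outlast the fix. Use warm dilute detergent, plenty of ultrapure water, isopropanol if the manufacturer allows it, and water again, then dry with nitrogen. Replace exposed tubing, O-rings and the tip.

To confirm, use the cleaned setup to image three samples on fresh mica: newly made unfiltered buffer, that buffer filtered from a silicone-free syringe, and that buffer pushed through a rubber-plunger syringe without a filter. Run them in that order so you don't contaminate the controls, keep the incubation time the same, and scan a few 5 µm fields of each. Blobs only in the last sample settle it, though you'll need to clean again afterward.

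If they appear in the second, the filter is shedding wetting agent or particles, so rinse it more thoroughly or change membrane type. If they appear in all three, image ultrapure water alone. A clean scan points to a buffer stock, while a dirty one points to the holder or water supply, which water from another lab will distinguish. In the meantime, you can skip filtering by spinning fresh buffer at 20,000 g for 20 minutes and pipetting from just below the surface.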